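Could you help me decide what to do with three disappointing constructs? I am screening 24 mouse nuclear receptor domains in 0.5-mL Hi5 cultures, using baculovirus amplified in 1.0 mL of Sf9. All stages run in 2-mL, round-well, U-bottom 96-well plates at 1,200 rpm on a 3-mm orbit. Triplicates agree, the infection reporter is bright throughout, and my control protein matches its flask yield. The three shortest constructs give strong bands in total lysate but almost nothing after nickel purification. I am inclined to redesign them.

Your suspicion of the constructs is reasonable, and a solubility check will tell you how to redesign them.

In these plates, poor yields can come from the culture when a 3-mm shaker runs at around 800-1,000 rpm. Hi5 and swollen, infected Sf9 can settle there, even if healthy Sf9 grow well. You already use 1,200 rpm at every stage, with volumes that suit it, so that cause does not apply. Your consistent wells and flask control agree with this. Leave the shaker as it is and troubleshoot the proteins in the ordinary way.

1. Review the sequencing for all three constructs. Confirm that the His tag is present and in frame, with no stop codon ahead of a C-terminal tag.
2. Express them again from the same virus stocks, alongside a longer construct that purifies well and an uninfected control. Keep the harvest time unchanged.
3. Lyse equal amounts of cells in cold buffer with protease inhibitors and a nuclease. Save some total lysate, centrifuge the rest, and resuspend the pellet in the original volume.
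4. Purify the supernatant as before, keeping the flow-through, wash and eluate. Run equivalent fractions of everything on a gel and blot for the tag.
5. Follow the band. If it is mostly in the pellet, the protein is insoluble, and the truncation may have cut into the fold. If it is in the flow-through, try a longer linker or move the tag. If it leaves in the wash, lower the imidazole there. Smaller bands suggest degradation, for which an earlier harvest may help.
6. For insoluble constructs, compare the boundaries with a known or predicted structure and restore any interrupted helices. Screen the new versions under your present culture conditions.

Meanwhile, go ahead and scale up the constructs that already purify well.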